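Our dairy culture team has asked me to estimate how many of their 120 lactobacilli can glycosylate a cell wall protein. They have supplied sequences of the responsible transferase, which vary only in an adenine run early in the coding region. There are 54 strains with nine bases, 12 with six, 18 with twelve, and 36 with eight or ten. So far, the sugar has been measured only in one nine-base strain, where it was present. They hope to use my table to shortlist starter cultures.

My anchor has to be an allele with demonstrated activity, so I set r = 9 and calculate d = n − r for each length n. I will give reading frame and function their own columns.

The 54 strains with d = 0 are predicted ON. The 36 with d = −1 or +1 are predicted OFF. A very late frameshift might spare the enzyme, but this run is too early for that.

The decision that matters concerns the 30 strains with d = −3 or +3. Counting every intact frame would give me 70% active. Yet these strains make a protein one residue shorter or longer than the one I know works, and a change that small can eliminate activity. The evidence is thin: it concerns an added codon in one enzyme, with no established mechanism. I therefore have no grounds for calling them OFF either. I will enter "in frame, function unresolved" and export missing values if the team needs a binary field.

For now, my estimate runs from ON/total to (ON + unresolved)/total. That is 54/120 to 84/120, or 45% to 70%. The first shortlist will come from the nine-base group.

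Six and twelve each need their own test. I will request several independent strains of each, plus active and frameshifted controls, and resequence the run from the very cultures we harvest. I will use mass spectrometry or denatured samples, since neighbouring sugars can hide an antibody's target on whole cells. Before believing any negative, I need to see the cell wall protein itself, whose expression could switch separately.

A length becomes ON if the sugar is consistently there and OFF if it is consistently undetectable. If strains sharing a length disagree, I will look at the rest of the glycosylation pathway. Any length that proves active can join the shortlist.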